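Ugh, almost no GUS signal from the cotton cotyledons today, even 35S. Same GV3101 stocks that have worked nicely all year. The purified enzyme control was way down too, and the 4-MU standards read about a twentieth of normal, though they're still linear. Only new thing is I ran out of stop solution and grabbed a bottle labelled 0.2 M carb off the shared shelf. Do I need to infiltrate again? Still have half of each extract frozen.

No, don't infiltrate again yet. Your frozen extracts are probably fine. The 4-MU standards don't depend on the plants or the enzyme, so their drop points to the readout, and that bottle is the obvious suspect. It may be bicarbonate, or even something else entirely, such as carbenicillin. 4-MU needs a pH of about 10 or above for full fluorescence, and a lower pH gives dim but linear standards.

Check the bottle with pH paper. Sodium carbonate at 0.2 M should be above 11, whereas bicarbonate is about 8.3. Make fresh stop solution with 21.2 g of anhydrous sodium carbonate per litre, and read the same 4-MU standard in both before thawing anything. If the fresh solution doesn't restore the signal, check the reader's gain and wavelengths (about 365 nm excitation and 455 nm emission), then try fresh 4-MU.

Once the standards are back, thaw the extracts on ice and rerun them with the enzyme control, refreezing any spare in small aliquots. Only consider new infiltrations if 35S stays low while both the standards and enzyme recover.

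If you still have today's plate, diluting samples and standards equally into real carbonate should bring up the signal for a quick look. Use the rerun for your actual numbers, though, because the wrong solution may not have stopped the reactions.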